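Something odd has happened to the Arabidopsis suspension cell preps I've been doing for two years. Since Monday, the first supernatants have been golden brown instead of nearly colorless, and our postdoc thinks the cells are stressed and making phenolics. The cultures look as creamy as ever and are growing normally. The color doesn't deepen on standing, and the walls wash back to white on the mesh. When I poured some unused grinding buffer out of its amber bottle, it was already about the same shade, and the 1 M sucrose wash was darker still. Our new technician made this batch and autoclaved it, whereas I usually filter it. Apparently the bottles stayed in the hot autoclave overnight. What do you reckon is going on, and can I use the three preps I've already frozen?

Your cells are fine. The sucrose broke down and caramelized during its night in the hot autoclave. That explains why the unused buffer is brown and the 1 M wash is darker, whereas oxidizing phenolics would appear after grinding and usually deepen on standing.

Discard that batch and filter the replacement through 0.22 µm as usual, adding any reductant and inhibitors just before use. Put "filter, do not autoclave" on the recipe, since sucrose hydrolyzes readily in hot acidic buffer. Before pouring the old solutions away, measure their pH, because sugar breakdown produces acids.

The three preps are probably usable, given that the walls washed white, but it depends on the job:

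1. For polysaccharide analysis, routine gels, westerns or protein identification, go ahead. Wash thoroughly before any sugar analysis.
2. For enzyme assays or quantitative proteomics, first compare an aliquot with a good prep for protein yield, band pattern and a familiar activity, especially if the pH was off by more than about 0.3 units. Replace them if they differ, or if all three belong to one treatment group.
3. For glycation or other protein modification work, make new preps, because sugar breakdown products can react with lysine and arginine without leaving visible color.

Check whether any culture medium shared that autoclave run, and replace it before the next subculture.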